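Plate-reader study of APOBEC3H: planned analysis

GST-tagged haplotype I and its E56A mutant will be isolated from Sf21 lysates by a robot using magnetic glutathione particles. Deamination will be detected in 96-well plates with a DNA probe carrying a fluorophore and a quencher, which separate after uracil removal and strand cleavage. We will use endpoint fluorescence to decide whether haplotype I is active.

Automated purification normally ends with elution, but that step can leave this fusion without detectable activity, whatever instrument reads the assay. We will therefore end the program at the last wash and immediately resuspend the particles in reaction buffer with 100 nM probe. After two hours of shaking at 37°C, a magnet will retain them while the liquid is transferred for glycosylase treatment, cleavage and reading. Fluorescence reproducibly above that from matched E56A particles will indicate activity. Dark wells from eluted samples will not count as evidence against catalysis.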